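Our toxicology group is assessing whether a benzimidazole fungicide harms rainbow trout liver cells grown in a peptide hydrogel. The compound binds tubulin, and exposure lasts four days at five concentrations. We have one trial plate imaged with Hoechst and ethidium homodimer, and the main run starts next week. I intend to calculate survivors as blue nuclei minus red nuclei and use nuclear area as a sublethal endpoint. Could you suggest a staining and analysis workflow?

Add calcein-AM and count cell bodies, treating the state of each nucleus as a result. A tubulin binder can disturb division and leave several DNA pieces in one cell. Any cell that loses Hoechst staining while excluding ethidium would also be missing from both terms of your subtraction.

Stain for 30 minutes with 2 µM calcein-AM and 4 µM ethidium homodimer-1, including 5 µg/mL Hoechst 33342 for the final 8 minutes. Confirm adequate loading at your culture temperature, and capture transmitted light to reveal dim bodies.

Build masks from calcein alone, add the dead cells, and record unresolvable clumps separately. Map independently detected DNA onto those masks. Each gel then yields a cell total and the proportions with intact, fragmented and undetectable nuclei. Always pair nuclear area with that last proportion, since area describes only cells whose DNA you could see.

I don't know whether this fungicide causes staining loss in trout cells. Run a small pilot and score it blind. If nearly every body has one nucleus at all concentrations, your original count is adequate.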